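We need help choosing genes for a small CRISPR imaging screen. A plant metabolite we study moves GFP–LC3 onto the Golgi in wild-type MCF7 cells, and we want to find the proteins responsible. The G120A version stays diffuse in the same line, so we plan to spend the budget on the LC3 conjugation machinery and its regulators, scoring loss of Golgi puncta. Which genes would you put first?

Your gene list rests on G120A tested only where endogenous lipidated LC3 might outcompete it. If recruitment can occur without lipidation, your library could miss the proteins responsible.

Nobody knows how often compounds behave this way, so check before ordering. Express each reporter separately in parental cells and ATG5 knockouts that lack LC3-II despite chloroquine. Count Golgi puncta, subtracting each combination's vehicle baseline. If knockouts recruit both reporters, prioritize Golgi proteins and LC3-binding partners. If only parental cells with normal GFP–LC3 respond, although knockouts retain the target membranes, keep your conjugation library.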